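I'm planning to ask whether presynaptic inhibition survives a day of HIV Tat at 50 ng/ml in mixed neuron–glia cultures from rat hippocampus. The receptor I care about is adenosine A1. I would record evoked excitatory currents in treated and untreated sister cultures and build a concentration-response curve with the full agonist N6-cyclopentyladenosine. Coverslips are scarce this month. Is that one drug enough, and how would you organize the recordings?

Most people would start with a full-agonist curve in each group, and here that is the right choice.

A single strong agonist can give false reassurance when the receptor is CB1. At excitatory synapses in this preparation, Tat in at least one of its forms reduces responses to 2-AG and to the partial agonist THC, although the WIN55,212-2 curve stays normal. Reports from different groups conflict, so someone studying CB1 should try all three drugs in their own cultures. You are studying A1, and Tat spares A1 responses in these cultures even when they are probed with a partial agonist. A weaker drug has no hidden deficit to uncover there.

Record a steady baseline, then apply increasing agonist concentrations from barely effective to saturating, letting each response settle. Keep the stimulation rate the same throughout, and alternate treated and untreated coverslips from several platings. Express inhibition as a percentage of baseline, fit the curves, and compare their EC50 values and maxima. Spend your coverslips on replicating that comparison with the one agonist.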